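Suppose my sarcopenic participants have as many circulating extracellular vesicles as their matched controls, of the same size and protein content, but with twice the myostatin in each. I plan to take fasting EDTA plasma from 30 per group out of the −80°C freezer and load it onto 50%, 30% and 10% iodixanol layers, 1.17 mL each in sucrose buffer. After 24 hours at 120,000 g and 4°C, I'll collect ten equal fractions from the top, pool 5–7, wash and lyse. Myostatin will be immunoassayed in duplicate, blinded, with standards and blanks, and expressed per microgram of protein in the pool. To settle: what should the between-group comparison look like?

The sarcopenic group should show roughly twice as much myostatin per microgram of protein as the controls. Equal vesicle numbers, size and protein content should give similar recovery and a similar denominator, leaving the doubled cargo as the difference.

Some lipoprotein will reach the pool, particularly HDL, whose density overlaps that of vesicles. Its protein lowers the absolute values, but by about the same factor in both groups. To erase a twofold difference, it would have to double the total pool protein in the sarcopenic group alone, which is implausible in matched, fasting participants whose samples are washed identically. Individual values will scatter, but the group ratio should remain near two.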